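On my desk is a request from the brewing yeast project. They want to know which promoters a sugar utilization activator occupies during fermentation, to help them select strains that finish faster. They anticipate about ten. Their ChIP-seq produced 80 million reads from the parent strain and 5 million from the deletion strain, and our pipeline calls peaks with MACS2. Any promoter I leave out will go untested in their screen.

My plan is to thin the ChIP randomly to 6 million reads, five separate times, and call each draw against the deletion strain at q = 0.05. At sixteen times control depth, MACS2's own scaling is no substitute and might drop half the promoters. Since that is sparsely documented, I'll run all the reads alongside to check. For completeness, each draw also gets a loose call (`-p 0.001 --scale-to large --nomodel --extsize L`, with fragment length L). If the peaks consistently surviving pairwise irreproducible discovery rate filtering at 0.01 match the strict lists, my threshold probably hides little.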